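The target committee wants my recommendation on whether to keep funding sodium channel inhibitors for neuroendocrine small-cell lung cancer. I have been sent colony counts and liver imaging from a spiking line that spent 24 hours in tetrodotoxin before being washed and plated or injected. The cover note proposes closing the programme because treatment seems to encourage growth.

I cannot recommend closure from these data, because all the growth happened after the blocker was gone. Release from prolonged silence can stimulate excitable cells, so the extra growth may actually support our target.

I will ask for colonies grown in continuous 1 µM tetrodotoxin beside vehicle and washout arms, with a non-excitable control. Funding should depend on whether maintained block selectively reduces growth. Since evidence for rebound is indirect, I also want a phospho-CREB time course after washout. Our own compounds will each need that check before anyone proposes intermittent dosing.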